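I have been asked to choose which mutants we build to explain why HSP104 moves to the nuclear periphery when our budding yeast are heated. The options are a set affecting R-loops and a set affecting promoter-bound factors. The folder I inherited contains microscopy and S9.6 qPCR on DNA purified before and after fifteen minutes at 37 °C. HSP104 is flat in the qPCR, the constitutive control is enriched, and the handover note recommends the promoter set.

Dropping the R-loop set would rest entirely on that flat result. Yet this gene had been on for only minutes, and its hybrids could have disappeared during unfixed extraction while the control's survived. I need to catch them in the cell by R-ChIP before choosing.

1. I'll keep tet-off FLAG-RNase H1 and empty-vector strains in 5 µg/mL doxycycline, withdrawing it 16 hours before harvest.
2. At OD600 0.5 and 25 °C, I'll split each culture. Half stays put, and half gets an equal volume of 49 °C medium, then 15 minutes at 37 °C.
3. The crucial step is fixing before I spin. Twenty OD units get 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for ten minutes at culture temperature. I'll quench with 0.27 M glycine, wash cold and freeze.
4. I'll bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton and 0.1% deoxycholate with protease inhibitors, sonicate, and clear for five minutes at 2,500 × g.
5. After I save 2% as input, the rest goes onto 25 µL anti-FLAG agarose overnight at 4 °C.
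6. The beads get two washes each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl buffer, then one in TE.
7. I'll elute in TE with 1% SDS (65 °C, ten minutes), add proteinase K and 250 mM NaCl, incubate (42 °C for an hour, 65 °C for 30 minutes), and purify.
8. From qPCR, percent input is about 2 × 2^(Ct_input − Ct_IP). I won't normalize to the constitutive gene, which heat may repress.

The R-loop set stays in contention if HSP104 rises with heat, above the heated vector control and an intergenic site. Occupancy is indirect and the method's advantage is thinly tested, so I'd then check whether relocation strengthens in a THO mutant and weakens with RNase H1 overexpression. The strain order can wait until then.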